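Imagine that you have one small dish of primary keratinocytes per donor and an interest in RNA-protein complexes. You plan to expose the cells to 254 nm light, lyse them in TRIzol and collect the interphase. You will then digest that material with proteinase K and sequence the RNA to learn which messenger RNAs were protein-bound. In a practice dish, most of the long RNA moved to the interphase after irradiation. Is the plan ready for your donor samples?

Irradiate at 254 nm and 400 mJ/cm², just as you intended. Separate the phases three times, keeping the interphase, then digest the protein and extract the liberated RNA from the aqueous layer. Process an unirradiated sample alongside to see what arrives without crosslinking.

Now, why might a small dish have made you hesitate? When we want to identify the proteins in these complexes, UV gives a poor return, apparently because only a small fraction of the bound molecules become attached. Each unattached molecule is lost to the measurement. With scarce cells, we would then choose 10 minutes in 0.1% formaldehyde, which brings back much more protein, and keep UV for confirming direct binders.

But look at what goes into your instrument. You are destroying the protein and sequencing the RNA. A transcript needs only a few crosslinks to reach the interphase, however many of its other proteins wash away, and your practice dish shows that the transfer works. Low protein recovery does not limit this measurement. UV also reports direct contact, so go ahead with your donors.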